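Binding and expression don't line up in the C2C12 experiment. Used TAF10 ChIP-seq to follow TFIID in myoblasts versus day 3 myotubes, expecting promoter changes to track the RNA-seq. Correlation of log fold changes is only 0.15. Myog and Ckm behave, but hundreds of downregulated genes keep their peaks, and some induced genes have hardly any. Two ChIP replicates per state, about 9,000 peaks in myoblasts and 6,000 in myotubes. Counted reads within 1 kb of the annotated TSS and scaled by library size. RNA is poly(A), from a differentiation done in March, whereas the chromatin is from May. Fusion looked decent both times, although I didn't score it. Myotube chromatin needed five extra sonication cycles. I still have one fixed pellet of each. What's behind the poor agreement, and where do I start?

My best bet is a weaker myotube ChIP, obscured by library-size scaling, on top of a relationship that is only loose anyway.

- Fewer peaks and extra sonication suggest poorer recovery, although TFIID subunit levels can also fall in myotubes. Library scaling can't separate these, so that needs a spike-in and a TAF10 western.
- Occupancy needn't track mRNA. Repressed promoters can retain TFIID and paused polymerase, and RNA stability matters.
- March and May may have differentiated differently, and unfused cells could supply the retained peaks. Matched harvests fix this.
- TAF10 is also in SAGA, so a promoter could keep its peak while losing TFIID. Check with TFIID-specific TAF1 in both states.
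- Induced genes may use alternative promoters, so check their first exons in the RNA-seq.

Start with the existing data. Compare FRiP and housekeeping promoter enrichment, then recount within 250 bp of the expressed TSS, dropping low-count promoters. Correlate the ChIP fold changes from independent replicate pairs. If those disagree, noise is the limit. If they agree, suspect biology or batch.

Then use the pellets for TAF10, TAF1 and Pol II ChIP-qPCR at Myog, Ckm and a few discordant genes, with matched fragment sizes and spike-in chromatin. Falling gene-body Pol II with retained TAF1 supports real uncoupling. If TAF1 falls while TAF10 stays, that points to TFIID loss, with TAF10 bound outside it.

If it's still ambiguous, take RNA and chromatin from one differentiation, score fusion, and enrich myotubes by brief trypsinization.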